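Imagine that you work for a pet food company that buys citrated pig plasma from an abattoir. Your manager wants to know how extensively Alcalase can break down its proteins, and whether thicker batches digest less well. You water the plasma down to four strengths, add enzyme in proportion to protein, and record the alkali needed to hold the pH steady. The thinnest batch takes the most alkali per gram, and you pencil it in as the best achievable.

Adding water never changes the ratio of salt to protein. With proportional dosing, it also leaves the ratio of salt to enzyme alone, so your thinnest batch is no clean reference. In citrated cattle plasma, small solutes can cost a third or more of the measured hydrolysis, even in dilute mixtures. We cannot assume that figure for pigs, so we check.

Split the plasma. Dialyse half, cold, through a membrane of roughly 14 kDa, renewing the distilled water until it stays near 1 µS/cm. Now measure protein afresh, because the volume in the bag has shifted. Use that value to set loadings and enzyme doses, and digest both halves at the thinnest and thickest strengths.

The percentage of bonds cut is 100VN/(mαh). V is millilitres of alkali, N is normality, m is grams of protein, α is amino group dissociation under your conditions, and h is your protein's peptide bond content in meq/g.

The gap between halves shows what dialysis gains. If the decline disappears too, do not blame protein concentration. A factory using untreated plasma must still plan around the untreated figures.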